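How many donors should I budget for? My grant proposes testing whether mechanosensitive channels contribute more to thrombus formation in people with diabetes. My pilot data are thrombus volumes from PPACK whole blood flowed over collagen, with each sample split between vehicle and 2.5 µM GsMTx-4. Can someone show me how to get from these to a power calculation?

**Best answer:** First repeat the pilot with P2X1 completely inhibited by 1 µM NF449, comparing NF449 plus GsMTx-4 (NG) with NF449 only (N). At your dose, GsMTx-4 also blunts P2X1 calcium signals by some 40%, and those signals feed thrombus growth. Your current effect may therefore be inflated, and a group difference could reflect ATP signalling.

Calculate 100 × (1 − NG/N) for each person. Put its between-donor standard deviation, and the smallest group difference worth detecting, into a two-sample power calculation. Budget for both new arms alongside your original two.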